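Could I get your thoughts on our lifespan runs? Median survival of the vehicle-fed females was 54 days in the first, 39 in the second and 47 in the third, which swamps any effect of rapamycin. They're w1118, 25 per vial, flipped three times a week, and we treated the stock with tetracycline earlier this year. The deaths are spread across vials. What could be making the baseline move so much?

My best bet is variation in the food or its microbes between runs, with recovery from tetracycline next. Deaths spread across vials point to something the whole cohort shared.

1. Food and vehicle. Yeast lot, cooking time, drying and residual solvent can all shift lifespan. Use one yeast lot, cook to a fixed final volume, add identical amounts of vehicle below about 60°C, and use wrapped, refrigerated food within two weeks.

2. An unsettled stock. Tetracycline disrupts gut bacteria and mitochondria, and Wolbachia can rebound if clearance was incomplete. Allow at least five untreated generations, recolonize using food soiled by untreated males, and check Wolbachia by PCR.

3. Rearing and mating. Larval crowding alters lifespan, and longer exposure to males shortens it in females. Seed a fixed number of eggs from young parents for two generations, and allow 48 hours of mating before sorting under brief CO2.

4. Incubator conditions. A degree or two can move the median by a week or so. Put a logger on the shelf, aim for 25°C and 60% humidity, and rotate trays.

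Start by overlaying the three curves and checking them against your records. A sudden drop after a new food batch implicates the food, early losses suggest rearing or handling, and a uniformly compressed curve suggests temperature or diet. Slimy food in the 39-day run would favor bacterial overgrowth, which you can check next time by plating flies on MRS.

For the next run, I'd split one cohort into concurrent vehicle and rapamycin arms, with about ten vials of 15 females each, using the same food batches and the usual 200 µM dose. If the baseline still wanders, use bleached embryos with a defined bacterial inoculum.

Your existing data may still be informative. Provided each run had both arms, fit a Cox model stratified by run and clustered by vial, since pooling could easily hide a 10% benefit.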